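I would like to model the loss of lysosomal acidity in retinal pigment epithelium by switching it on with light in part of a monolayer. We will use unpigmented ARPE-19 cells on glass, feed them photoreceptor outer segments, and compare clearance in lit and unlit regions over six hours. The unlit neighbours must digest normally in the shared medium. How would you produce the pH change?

People usually worry about melanin absorbing the stimulus in this tissue, but your cells are unpigmented.

The important constraint is that the acidifying pump has to stay on, because any inhibitor would also reach the neighbours. Whenever a transporter remains active, the result of opening a channel includes that transporter's response. Outflowing positive charge can make inward pumping easier, sometimes enough to overturn the expected effect.

For you, that makes ChR2 a risky choice alongside V-ATPase. In HEK293T cells it acidifies lysosomes, probably through this electrical assistance, and it increases protein degradation. I suspect the same could happen in ARPE-19 cells, though that needs measuring. You might then see good clearance in the lit region and decide that losing acidity is harmless.

An opsin's ability to pass protons does not tell you its net effect. ChR2 alkalinises HEK293T lysosomes only with V-ATPase blocked, so start with lysosomal NpHR3.0, a chloride pump that raises their pH without inhibitors. Coexpress the mCherry-tagged version with lysosomal pHluorin, stimulate at 594 nm, and image with dim 488 nm light. If it works in your cells, the reporter should brighten over a few minutes while tag-only controls stay steady.

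For the long exposure, begin with 80 ms yellow pulses at 5 Hz and about 2 mW/cm², which HEK293T cells tolerate for six hours. How long the pH shift persists is not established, so check viability and measure pH in both regions at intervals throughout the clearance assay.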